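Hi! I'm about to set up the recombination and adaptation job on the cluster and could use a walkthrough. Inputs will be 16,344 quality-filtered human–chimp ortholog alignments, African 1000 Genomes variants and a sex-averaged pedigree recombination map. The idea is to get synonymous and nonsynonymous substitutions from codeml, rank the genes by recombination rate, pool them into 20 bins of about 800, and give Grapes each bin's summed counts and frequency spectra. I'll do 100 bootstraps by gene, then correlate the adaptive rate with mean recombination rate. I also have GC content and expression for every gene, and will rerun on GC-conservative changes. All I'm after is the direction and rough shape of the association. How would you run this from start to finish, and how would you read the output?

Following the counts through your pipeline, the first place information gets lost is pooling. Could 20 bins manufacture a pattern? Each should hold roughly a few thousand substitutions of each class, enough for a reasonable fit, and the boundaries are chosen without reference to the outcome. Binning can blur a sharp bend and inflate the correlation coefficient by averaging away scatter, but it is very unlikely to create or reverse a broad trend. A quick rerun with 10 and 40 bins is enough.

The other concern is that some substitutions counted as adaptive were driven by GC-biased gene conversion, which itself tracks recombination. That could matter, but your GC-conservative rerun addresses it. It keeps only about a sixth of the changes, so expect wider intervals.

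I would run it as planned. Put the genes, variants and map on the same genome build, and assign each gene its recombination rate. Run codeml and sum substitution counts and site counts within bins, keeping genes with zero changes and avoiding averages of per-gene ratios. Build synonymous and nonsynonymous spectra from the same callable sites at a common sample size, either folded or with allowance for ancestral misidentification. Fit Grapes, check convergence and fit, and use the same fitness-effect model across bins. Resample genes within bins 100 times, carrying each gene's divergence and polymorphism together. Then repeat with only A↔T and G↔C changes and their matching site counts, and within broad GC and expression strata.

Plot the adaptive rate, omega-a, against mean recombination with bootstrap intervals, and report a rank correlation. Use omega-a because alpha can rise merely when nonadaptive substitutions fall. A rise, perhaps levelling off, that persists in the GC-conservative data supports a positive association consistent with reduced interference between linked sites. A slope that collapses there points to gene conversion, whereas a similar slope with wider intervals reflects lost power. A flat plot means no association detectable at this precision. Trust the direction and broad shape more than absolute values, which are sensitive to demographic history.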